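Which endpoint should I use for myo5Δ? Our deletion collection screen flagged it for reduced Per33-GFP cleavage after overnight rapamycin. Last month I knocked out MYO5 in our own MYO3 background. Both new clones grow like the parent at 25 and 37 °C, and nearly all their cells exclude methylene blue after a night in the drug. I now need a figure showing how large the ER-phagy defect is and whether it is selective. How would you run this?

Most people would repeat the 16-hour cleavage assay in the new clones, and that is the right choice for you.

That plan fails when a collection strain is healthier than a true null should be, probably because it has picked up a suppressor. The remake then dies overnight, and you need a degron or inhibitor with a readout at about three hours. Losing both type I myosins would be severe enough to spoil the long assay. Your clones retain Myo3, however, and you have already seen that they survive the treatment. Go ahead as follows.

1. Grow the parent and both clones, each carrying Per33-GFP, to early log phase. Include an atg40Δ strain so that you can see what an ER-phagy defect looks like on your blot.

2. Collect an untreated sample, then split each culture. Give one half 200 ng/mL rapamycin and the other half vehicle.

3. Harvest equal amounts of cells at 16 hours and prepare all the extracts in the same way.

4. Blot for GFP, using an exposure in which neither the fusion nor the free GFP band is saturated.

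5. Calculate free GFP / (free GFP + Per33-GFP) for each lane, and divide by the value for the treated parent. Repeat with independent cultures and plot the two clones separately.

6. Measure bulk autophagy in matching strains with Pho8Δ60 activity or GFP-Atg8 cleavage. Keep GFP-Atg8 out of your ER reporter strains, since both fusions release the same GFP band.

If both clones cleave less ER reporter while bulk autophagy stays normal, you can report a selective defect. If both assays fall, the defect is more general.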